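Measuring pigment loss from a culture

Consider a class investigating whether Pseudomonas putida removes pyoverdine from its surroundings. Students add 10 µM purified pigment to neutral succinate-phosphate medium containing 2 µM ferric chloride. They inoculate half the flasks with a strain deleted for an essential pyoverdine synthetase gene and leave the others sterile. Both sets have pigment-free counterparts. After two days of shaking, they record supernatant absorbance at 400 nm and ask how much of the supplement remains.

The choice of iron salt can mislead when cells make pyoverdine themselves. Low ferric chloride then drives heavy production in untreated cultures, making a supplement look inhibitory. Tests of induction therefore call for fresh ferrous sulfate, added after the pigment. Here, however, the strain cannot synthesize pyoverdine under any iron regime. There is no production baseline to shift, and the ordinary comparison in ferric medium is appropriate.

First, correct each reading by subtracting that of its pigment-free counterpart. For a 1 cm light path, divide the corrected absorbance by 0.019 to estimate the concentration in µM. Then subtract the mean for inoculated flasks from the mean for sterile flasks. The difference estimates the loss attributable to the culture, because the sterile flasks account for spontaneous decay and adsorption to glass. Samples should be read at the same pH, and variation among flasks should be reported.

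A small difference does not mean that the pigment went unused, since cells can release pyoverdine again after taking its iron. The measurement describes net removal only.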